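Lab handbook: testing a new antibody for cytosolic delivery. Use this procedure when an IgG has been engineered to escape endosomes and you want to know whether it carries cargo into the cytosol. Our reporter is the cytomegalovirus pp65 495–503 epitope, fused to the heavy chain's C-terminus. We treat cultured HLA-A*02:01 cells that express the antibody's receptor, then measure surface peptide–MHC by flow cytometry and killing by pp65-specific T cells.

The usual design fuses pp65 480–503, keeping the upstream flank and stopping at the epitope's last residue. Its flaw is that it loads surface MHC-I without entering the cell. It stains cells at 4 °C and triggers killing even when the receptor is absent or the antibody cannot escape endosomes. Some delivery may be real, but this signal alone cannot prove it.

1. Fuse pp65 480–516. This is the choice that matters most. The 13 native residues after the epitope block outside loading, so display requires cytosolic delivery and processing. Killing stays comparable to that with free minimal peptide.
2. Do not shorten the tail. Fewer than about seven residues give no display even at 37 °C, while about 13–16 give the strongest killing.
3. Retain the 15 native upstream residues. That length is not a proven optimum, but the minimal epitope joined straight to the linker is not displayed at all.
4. Use free 495–503 peptide as the positive control, because its job is to load from outside.

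The artifact and its fix are established for this epitope and allele at this position on an IgG. If you change the epitope, allele or carrier, begin with a 13-residue native tail and add these steps.

5. Incubate HLA-matched cells with 4 µM fusion, carrier alone or minimal peptide for 3 hours at 4 °C, then stain cold for peptide–MHC. The cold suppresses uptake.
6. If the peptide fails, troubleshoot the assay. If the fusion stains above the carrier, it loads from outside, so change the tail and repeat.
7. Otherwise, compare the fusion with an escape-deficient version at 37 °C, using your actual dose and readout. T cells can detect loading that staining misses.
8. If both signal, redesign. If neither does, investigate delivery and processing. If only the escape-competent fusion signals, keep it.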